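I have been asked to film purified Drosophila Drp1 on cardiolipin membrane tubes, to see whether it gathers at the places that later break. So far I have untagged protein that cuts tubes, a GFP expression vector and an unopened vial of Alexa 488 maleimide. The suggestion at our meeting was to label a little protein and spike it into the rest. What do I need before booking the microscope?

First I must test each fluorescent version with no unlabeled protein present. In a spiked reaction, wild type could do all the cutting while I film an inactive passenger.

I will follow phosphate release by malachite green, using 1 µM protein and 1 mM GTP, with and without liposomes (100 µM lipid, 25% cardiolipin). If the rate with liposomes divided by the rate without is near one, that probe is out. I will compare absolute rates with wild type too, then check that the probe alone stays on tubes after ten minutes and a wash.

My expectations come from human isoform 3. There, routine Alexa 488 maleimide labeling essentially abolishes stimulation, while BODIPY-FL iodoacetamide can spare it but may cause aggregation. GFP hurts at either end, although C-terminal mEGFP mixed 1:1 with unlabeled Drp1 is workable.

Labs get mixed results even with human protein, including over the better terminus, so I cannot assume this transfers to flies. I will make both fusions and the BODIPY conjugate and compare them under my conditions.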